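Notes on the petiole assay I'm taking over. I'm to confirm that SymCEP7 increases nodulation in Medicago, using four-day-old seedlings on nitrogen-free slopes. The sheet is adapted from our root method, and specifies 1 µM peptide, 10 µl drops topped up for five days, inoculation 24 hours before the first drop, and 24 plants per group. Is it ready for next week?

The delivery site has changed, but the concentration has been inherited. Whenever a slow, leaky supply line is replaced with a short one, both the size and the timing of the signal can change. Roots keep most of this peptide outside the endodermis, so petiole drops probably get much more to the shoot receptor. I could spend two weeks and wrongly decide that shoots don't respond.

The known petiole curve shows promotion from 10 pM to 10 nM, nothing detectable at 100 nM, and fewer, later nodules at 1 µM, cause unknown. I'll therefore make 10 nM my positive control, within a tenfold series from 1 pM to 1 µM plus water. The schedule needs fixing too. Roots want about 48 hours of pretreatment, and shoots respond when dosed at inoculation but, on thin evidence, not a day later. My first drops will go on just before the bacteria.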